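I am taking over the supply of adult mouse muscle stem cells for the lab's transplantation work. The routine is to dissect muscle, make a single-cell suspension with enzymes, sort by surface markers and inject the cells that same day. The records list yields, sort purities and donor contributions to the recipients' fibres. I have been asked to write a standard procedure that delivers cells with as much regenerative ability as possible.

The customary approach is to digest for 90 minutes or longer and keep everything cold afterwards, but by then the harm is done. Digestion itself activates p38 and JNK, which promote premature activation and death. Injecting on the same day does not avoid this.

My procedure will have two firm rules. First, both kinases stay inhibited from dissection to the collection tube, since the pair of drugs protects better than either alone. That means freshly diluted SB202190 at 10 µM and SP600125 at 2.5 µM, reduced tenfold only for harvest and washes. Second, time at 37 °C totals about 40 minutes. Halfway through, the supernatant goes into ice-cold buffer with full-strength inhibitors, and only the remaining fragments continue in new digestion solution.

The transplantation evidence is slim, so I will include a vehicle-only preparation at first. Protected cells should retain more Pax7 and Calcr RNA, and roughly twice as many should divide by 48 hours. I will warn users that Fos still rises and PAX7 protein still dips initially.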